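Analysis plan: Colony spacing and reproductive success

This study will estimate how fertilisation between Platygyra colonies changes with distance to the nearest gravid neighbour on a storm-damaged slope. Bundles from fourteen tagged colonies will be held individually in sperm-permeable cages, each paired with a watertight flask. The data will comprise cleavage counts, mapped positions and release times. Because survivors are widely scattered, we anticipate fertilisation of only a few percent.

The response variable will be each cage's total fertilisation multiplied by the outcrossed fraction of its genotyped larvae. Paternity will be assigned from several hundred SNPs, with the mother included as a candidate father. We will not infer outcrossing by subtracting flask values, because low fertilisation can be entirely selfing even when controls show none. Cages and flasks will be scored at three and six hours to check for delayed selfing, which remains sparsely documented. Cages lacking genotypes will provide only upper bounds, labelled as potentially all selfed.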